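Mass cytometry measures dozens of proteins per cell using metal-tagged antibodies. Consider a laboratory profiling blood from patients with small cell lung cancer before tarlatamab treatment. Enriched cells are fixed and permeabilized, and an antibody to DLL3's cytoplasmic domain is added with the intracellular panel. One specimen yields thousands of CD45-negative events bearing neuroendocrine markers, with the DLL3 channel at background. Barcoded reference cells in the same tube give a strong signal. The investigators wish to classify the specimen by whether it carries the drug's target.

The DLL3 reagent belongs to the intracellular panel, whereas tarlatamab binds the outside of the cell. The channel therefore measures a different part of the protein from the one that matters for treatment. Altered splicing can apparently disrupt the tail epitope while preserving the extracellular site, leaving a responsive tumor with no signal. Changing from fluorescence to metal detection does nothing to prevent this. Reference cells verify the staining but express their own isoforms, and thousands of events only make the same incomplete measurement more precise.

The specimen should initially be reported as "cytoplasmic epitope not detected," with a statement that the extracellular domain was not assessed and drug binding is undetermined. Classification then takes four steps.

First, select an extracellular DLL3 antibody, preferably sharing the drug's epitope, and give it a separate metal tag. Validate the conjugate under the laboratory's fixation conditions. This addition makes the greatest difference to the answer.

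Second, deplete blood cells from another pretreatment aliquot and reserve a portion for RNA, because the instrument destroys what it measures. Apply the new antibody before permeabilization and the tail antibody afterward.

Third, establish background with healthy donor blood and calculate, for each antibody, positive tumor cells divided by all tumor cells. Retain DLL3-positive, leukocyte-marker-negative events even when epithelial markers are absent. The provisional 25% threshold requires revalidation for this reagent and platform.

Fourth, reverse-transcribe the reserved RNA, then amplify and sequence the tail-encoding region beside that of the reference cells. A total transcript count cannot resolve splice forms.

An extracellular signal accompanied by altered tail splicing supports a false negative in the original panel. Two blank channels and little transcript support low expression, within the limits of sensitivity and sampling. Low scores remain unfavorable on average, the splicing mechanism is unproven and of unknown frequency, and these checks are not clinically validated. Nevertheless, the tail channel alone should never bar a patient from treatment.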